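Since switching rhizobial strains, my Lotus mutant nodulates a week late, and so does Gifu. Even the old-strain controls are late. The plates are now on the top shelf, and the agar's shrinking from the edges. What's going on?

My bet is the top shelf. Gifu and the old-strain controls are late too, so neither the mutation nor the new strain explains it, and shrinking agar means the plates are drying. Top shelves often run warm, and both heat and water stress delay nodulation. Extra light on the roots could contribute, since it inhibits nodulation in Lotus.

Start fresh seedlings on the old shelf at about 21 to 23 °C with a 16 hour day. Pour thicker plates, around 50 to 60 mL per 12 cm square, shade the roots with black card, and keep them away from fans. Seal the bottom and sides with Parafilm but use micropore tape along the top, because trapped ethylene also inhibits nodulation.

To confirm it, split Gifu plates from one pour between the shelves, with both strains, and score at 7, 10 and 14 days. Put a temperature probe inside a dummy plate on each shelf and weigh a few plates daily, which should reveal heat or drying within days. If both shelves are late, remake the medium, checking for stray nitrate and, if you normally use it, omitted AVG.

If you're stuck up there, raise the plates on a rack, since lamps underneath can heat the shelf. Don't use this batch to compare strains.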